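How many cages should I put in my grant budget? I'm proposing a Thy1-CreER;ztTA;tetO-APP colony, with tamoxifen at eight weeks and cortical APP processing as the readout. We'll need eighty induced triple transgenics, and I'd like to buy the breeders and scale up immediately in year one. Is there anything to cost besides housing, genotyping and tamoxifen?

Change one purchase before counting cages: buy ROSA-LNL-tTA in place of ztTA. Your proposed cross yields no detectable human APP in young adult cortex after tamoxifen, despite ztTA's better published record with a fluorescent reporter. You would be paying for eighty mice that cannot answer your question. With ROSA-LNL-tTA, expect total APP at double to triple the normal level, and write your aims around that.

Then split the budget into two stages. The first pays for about four induced triples, four uninduced triples and nontransgenic controls, harvested 14 days after dosing starts. Include a positive lysate and antibodies for cortical blots: 6E10 for human APP, Y188 for total APP, and anti-GAPDH for normalization. The uninduced animals tell you whether expression really waits for tamoxifen.

The second stage pays for production. Five daily injections at 180 mg/kg may cost you around a tenth of your young adults, so calculate cages from your mating scheme for about ninety triples. Release that money when the blots show adequate, tamoxifen-dependent expression.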